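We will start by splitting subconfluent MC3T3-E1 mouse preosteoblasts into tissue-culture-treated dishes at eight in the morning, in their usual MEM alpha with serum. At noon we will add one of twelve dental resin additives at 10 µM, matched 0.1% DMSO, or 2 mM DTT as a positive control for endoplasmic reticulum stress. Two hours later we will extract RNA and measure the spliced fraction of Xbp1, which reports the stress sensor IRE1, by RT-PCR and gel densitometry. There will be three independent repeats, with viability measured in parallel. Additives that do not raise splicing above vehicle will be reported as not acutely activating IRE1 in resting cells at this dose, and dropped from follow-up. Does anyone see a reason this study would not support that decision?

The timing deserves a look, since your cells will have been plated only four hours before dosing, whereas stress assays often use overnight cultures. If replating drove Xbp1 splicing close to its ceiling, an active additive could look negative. Even a partial rise could hide a weak response on a gel. Would your controls warn you? Vehicle dishes share the disturbance, so they cannot show what rest looks like, and DTT is strong enough to work over a raised background. Nor does attachment prove recovery, since cells harvested six hours after splitting have only just rebuilt their shape and adhesions.

Whether this actually activates IRE1 is an experimental question on which the evidence so far is limited, and I cannot infer it from your schedule. In MC3T3-E1 cells, ordinary passaging tends to cause substantial Xbp1 splicing, peaking around six hours and subsiding by 24. It accompanies spreading, and avoiding trypsin does not prevent it. Your harvest would land near that peak.

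So yes, the timing undermines your decision. Seed at least 24 hours before dosing, at a density that stays subconfluent, and confirm that vehicle splicing matches a culture left undisturbed for about 48 hours. I am confident that the present schedule would not test resting cells, though less sure that it would hide any particular additive.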